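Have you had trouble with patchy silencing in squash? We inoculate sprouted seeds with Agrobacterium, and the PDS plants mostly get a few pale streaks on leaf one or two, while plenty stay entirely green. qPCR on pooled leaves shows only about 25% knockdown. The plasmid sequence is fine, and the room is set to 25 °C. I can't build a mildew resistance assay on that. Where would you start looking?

I'd start with delivery, since a few streaks and many green plants suggest that infection is barely establishing. Your 25% could also be strong local silencing diluted by green tissue. Test new leaves from individual plants for virus by RT-PCR, using primers flanking the insert. No virus points to delivery or movement, a short band to insert loss, and intact virus to weak silencing.

For delivery, peel the coats, use radicles of about 3 to 5 mm, and induce a fresh culture for three hours with 200 µM acetosyringone. If you soak for a day at OD 0.8 or above, try 0.4, since a dense soak can leave far fewer plants silenced. Squash may respond weakly even then, and its best density is uncertain, so compare 0.2, 0.4 and 0.6 with your usual density on twenty sprouts each. Add a gentle vacuum treatment and a group syringe infiltrated through the cotyledons.

Next I'd suspect the vector and cultivar pairing. TRV is often patchy in cucurbits, so include two other cultivars and a known responsive host. If only that host bleaches, consider ALSV, which has worked in squash. For insert loss, return to the glycerol stock and try a shorter fragment, checking that it matches squash PDS.

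Measure temperature at leaf height too, because lamps can add several degrees. With TRV, aim for 20 to 22 °C.

Hold the mildew work until most plants bleach across leaves three and four, then measure knockdown in the same leaves you challenge, against empty vector controls.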